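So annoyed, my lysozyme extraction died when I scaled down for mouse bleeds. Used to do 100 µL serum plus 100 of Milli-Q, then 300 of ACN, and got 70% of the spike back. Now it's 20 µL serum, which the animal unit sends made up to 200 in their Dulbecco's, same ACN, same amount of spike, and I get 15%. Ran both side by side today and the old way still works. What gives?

The likeliest culprit is the Dulbecco's. Your ACN is still 60%, but replacing water with PBS roughly doubles the salt and adds phosphate. Salt lowers the ACN percentage at which small proteins precipitate, so lysozyme that stayed dissolved with water can end up in the pellet with the albumin. You also have a fifth as much serum protein to block adsorption.

Spike these side by side, each with 300 µL ACN:

- Use 20 µL serum plus 180 µL Dulbecco's as your baseline.
- Try 20 µL serum plus 180 µL water. If recovery returns, ask the unit for neat serum.
- Try 100 µL serum plus 100 µL Dulbecco's. If only this works, you need carrier protein and low-bind tubes.

For samples already diluted, try exchanging into water on a 3 kDa filter, spiking beforehand to track losses. Simply using less ACN would leave more albumin.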